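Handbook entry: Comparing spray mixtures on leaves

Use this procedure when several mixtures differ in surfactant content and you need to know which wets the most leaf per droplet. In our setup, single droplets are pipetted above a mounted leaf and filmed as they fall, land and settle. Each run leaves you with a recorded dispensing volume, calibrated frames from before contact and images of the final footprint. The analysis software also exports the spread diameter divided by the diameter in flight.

1. **Rank by measured wetted area, A, at equal liquid volume.** Do not rank by the exported ratio, β = D/D₀. Pipetted surfactant droplets can hold air bubbles, more often at higher concentrations. Air enlarges the in-flight diameter D₀ without adding liquid, so β can fall while coverage rises. Replication cannot remove this bias.

2. **Keep release height fixed too.** Impact speed, like droplet size, changes the effect of concentration.

3. **Measure every footprint at the same time after settling.** Use overhead images where possible, because the side-view estimate, A = πD²/4, assumes a circle.

4. **Take any normalising diameter from the volume.** Calculate Dₗ = (6V/π)^(1/3), which is in millimetres when V is in microlitres. The ratio √(4A/π)/Dₗ then has no air in its denominator.

5. **Inspect the frames before contact.** Look for bubbles, and flag droplets whose D₀ exceeds Dₗ by more than the scatter among surfactant-free controls. Estimate their air fraction as φ = 1 − (Dₗ/D₀)³. If oversized droplets look clear, weigh a batch, since the delivered volume may be wrong.

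6. **Convert old ratios droplet by droplet.** Recover D by multiplying β by that droplet's own imaged D₀. A nominal diameter preserves the error, and ratios alone cannot establish coverage.

7. **Plot D₀, bubble frequency, A and β against concentration.** A rising D₀ beside a falling β points to the denominator. Repeat the ranking with bubble-free droplets, because bubbly ones can burst as films and wet extra leaf.

8. **Report the area gained at each concentration step.** Further surfactant may add little or nothing.

The evidence for bubbles is qualitative and limited to pipetted droplets of one surfactant on one leaf species, so check your own frames. Nozzle sprays, retention and weed control need separate tests.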